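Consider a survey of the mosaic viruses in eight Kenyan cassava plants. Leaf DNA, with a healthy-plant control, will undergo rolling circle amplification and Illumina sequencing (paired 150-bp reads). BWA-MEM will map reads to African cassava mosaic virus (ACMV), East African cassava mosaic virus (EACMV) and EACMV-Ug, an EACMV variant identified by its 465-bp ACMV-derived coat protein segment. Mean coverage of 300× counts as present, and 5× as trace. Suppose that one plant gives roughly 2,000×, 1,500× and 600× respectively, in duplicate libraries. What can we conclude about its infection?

All three numbers clear 300×, but I want to follow the DNA before counting viruses. Extraction can carry over cassava polyphenols and polysaccharides, which inhibit enzymes, though these yields argue against serious inhibition. Random primers and phi29 polymerase favour small circles and amplify them unevenly, so depth is only a loose measure of abundance. The polymerase and adapter ligation also make occasional chimeras. Tubes, cleanup beads and the flow cell could lose material or leak reads between samples, but that would plausibly give traces, well short of 600×, and the healthy control helps check it.

Fragmentation matters more, because it separates each piece from the genome it belonged to. EACMV-Ug is essentially an EACMV backbone with 465 bases of ACMV, so nearly every 150-base read from it resembles one parent, and the reverse also holds. With all three references together, BWA-MEM assigns ties arbitrarily, and small differences between field strains and references tip other reads either way. Mapping separately would simply count shared reads twice.

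Could that supply 600×? If I imagine only ACMV and EACMV in this plant, diverting somewhat under a third of the EACMV reads would do it, with ACMV reads filling the coat protein segment. Even the breadth of coverage would look convincing. Conversely, true EACMV-Ug could supply much of the EACMV count. Duplicate libraries would reproduce either error.

I can conclude that the plant very likely carries ACMV and at least one EACMV-type virus, provided ACMV coverage extends across its genome, but I cannot call a triple infection or say that EACMV-Ug is present. I would look for reads and pairs spanning both recombination junctions, at depths well above sporadic chimeras, and for the uninterrupted EACMV coat protein sequence. Junction-specific PCR on the original, unamplified DNA, followed by sequencing, would confirm which forms are there.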